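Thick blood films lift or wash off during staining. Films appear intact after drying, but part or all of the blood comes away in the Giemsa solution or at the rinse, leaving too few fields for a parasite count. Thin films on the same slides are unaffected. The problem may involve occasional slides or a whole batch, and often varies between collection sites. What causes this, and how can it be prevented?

The usual cause is incomplete drying. Thick films are unfixed, so they depend on drying to adhere, and can look dry while still damp underneath. Dry them flat, ideally overnight, protected from flies and dust. At humid sites, use a fan or a box with silica gel. Urgent slides can have 15 to 20 minutes at 37°C, but avoid stronger heat and methanol vapour, which prevent haemolysis.

Next comes excess blood, which cracks and flakes from the centre. Spread about 6 microlitres over a 12 mm circle, so that print is just readable through the wet film. Greasy slides make blood bead or peel away whole, and need washing in detergent, rinsing and wiping with alcohol. EDTA blood also adheres less well, so use fresh finger-prick blood or dry for longer.

If losses follow the staining batch rather than the collection site, suspect rough handling. Add stain away from the film, rinse by dipping gently in buffered water and drain upright.

To separate these causes, have an affected site make films of measured volume on its usual and freshly cleaned slides, dry half routinely and half overnight, then stain them together.

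For slides already collected, try one with a brief acetone dip and air drying before staining the rest. Where the thick film is lost, count against red cells on the thin film, accepting lower sensitivity.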